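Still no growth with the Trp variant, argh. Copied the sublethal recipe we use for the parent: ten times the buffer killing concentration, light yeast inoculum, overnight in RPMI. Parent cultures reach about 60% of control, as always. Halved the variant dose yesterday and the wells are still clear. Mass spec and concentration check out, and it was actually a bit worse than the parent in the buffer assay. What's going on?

Most likely the variant is simply more potent in RPMI. Ten times the buffer killing concentration is only sublethal for the parent because the medium weakens it. Trp often improves salt tolerance, which a buffer assay won't reveal, and a light inoculum and overnight exposure can cancel a modest salt penalty. So even your halved dose could be five times what stops growth, and the dose you need may lie below the buffer killing concentration.

Run twofold dilutions from your current dose down to about 1/256 of it, with your usual inoculum and the parent alongside. Include untreated and matched solvent wells. If the solvent wells stay clear too, or nothing grows at any dilution, suspect the vehicle or something in the stock and try a fresh preparation.

Then use finer steps around a quarter to half of the variant's own MIC to find 60% growth, as the window can be narrow. You may have a better peptide here, so check haemolysis too.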